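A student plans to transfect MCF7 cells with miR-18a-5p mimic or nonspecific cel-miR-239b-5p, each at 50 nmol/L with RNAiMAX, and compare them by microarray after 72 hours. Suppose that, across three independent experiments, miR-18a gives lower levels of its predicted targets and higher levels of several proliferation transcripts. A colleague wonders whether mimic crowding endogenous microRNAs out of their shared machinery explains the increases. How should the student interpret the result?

The control is itself a microRNA mimic, delivered at the same 50 nmol/L with the same reagent. Competition for Argonaute can release the targets of endogenous microRNAs, but both groups bear that burden, so it should largely cancel. To explain the increases, miR-18a would have to crowd the machinery much more than the control does, and nothing here suggests that. The fall in predicted targets also shows that the mimic is working as intended. The student should conclude that miR-18a overexpression represses its targets and raises these proliferation transcripts in MCF7 cells. The increases are most likely downstream consequences of that repression, for which 72 hours allows ample time.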